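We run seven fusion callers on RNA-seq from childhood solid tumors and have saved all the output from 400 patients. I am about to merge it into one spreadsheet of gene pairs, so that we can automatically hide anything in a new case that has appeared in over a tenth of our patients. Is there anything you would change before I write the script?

Yes, keep a column for each caller. Otherwise, your noisiest program's mistakes could push a true driver over the cutoff. First require three callers to agree within a sample, for past and incoming cases. Then divide the past patients meeting that requirement for each pair by 400, and apply your cutoff to that fraction, checking that it sits well above your commonest driver's prevalence. When a pair recurs in only one program, discount that vote and examine the rest. Protect known pathogenic pairs with two votes. This recount has little direct validation, so test it on confirmed cases, omitting each from the spreadsheet.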